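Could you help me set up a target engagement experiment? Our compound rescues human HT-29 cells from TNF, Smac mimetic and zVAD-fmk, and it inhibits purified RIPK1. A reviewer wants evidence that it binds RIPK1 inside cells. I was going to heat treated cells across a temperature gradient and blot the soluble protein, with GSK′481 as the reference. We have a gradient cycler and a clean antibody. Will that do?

Yes, a cellular thermal shift assay suits this question. The assay runs into trouble in this pathway when the target is RIPK3, whose standard inhibitor GSK′872 binds the purified kinase without detectably shifting the endogenous protein. Your target is RIPK1, and GSK′481 does stabilize it in human cells, so you have a suitable positive control and can proceed as planned.

1. Divide one culture among vehicle, 20 µM compound and 20 µM GSK′481. Match the DMSO concentration and incubate for one hour. You do not need to trigger necroptosis.

2. Harvest the cells and distribute equal numbers into PCR tubes. Heat for three minutes at temperatures spanning 44–52 °C, keeping an unheated aliquot of each treatment.

3. Cool the tubes, lyse by freezing and thawing, and spin out the aggregates in the cold. Take the supernatants without disturbing the pellets.

4. Blot equal volumes for RIPK1, keeping the signal in the linear range. Compare the unheated samples to check that treatment has not changed RIPK1 abundance.

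5. Divide each band by its own unheated sample and plot the soluble fraction against temperature. Fit a sigmoid and subtract the vehicle midpoint from each treated midpoint. If the vehicle transition falls near an edge of the range, recenter the gradient.

6. Repeat on independent cultures, ideally three in all, and inspect the reference first. A run in which GSK′481 fails to stabilize RIPK1 needs troubleshooting before you interpret any negative.

A reproducible shift with your compound, together with your enzyme data, supports cellular RIPK1 engagement and answers the reviewer. If GSK′481 shifts the protein and your compound does not, report no detectable engagement under these conditions, and look into permeability, efflux or serum binding. Show all three curves in the figure so that readers can see the control responded.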